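Can a reaction succeed without moving its peak? I have been reading about enzymes that add a neutral sugar and a charged unit alternately to a chain. On an anion-exchange column the two additions can cancel, so short products emerge with the starting material and a working enzyme looks dead. An unmoved peak says little when product and precursor belong in the same place.

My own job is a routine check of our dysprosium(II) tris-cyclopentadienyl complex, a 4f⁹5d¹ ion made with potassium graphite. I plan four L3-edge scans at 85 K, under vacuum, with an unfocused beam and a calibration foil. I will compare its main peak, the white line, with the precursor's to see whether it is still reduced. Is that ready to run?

I am also counting on a conversion to move a peak. My precursor corresponds to the unextended chain, and photon energy to retention time. Nothing has to cancel here, since a 5d electron simply has little effect on the core. With a shift of 1 eV or less, I could mistake intact Dy(II) for oxidized material and remake it for nothing.

The plan needs a different readout. The precursor has a minimum in its second derivative about 2–3 eV below the white line, separate from the white line's own, and reduction removes it. I will add a 1:1 mixture to the holder and differentiate all three normalized spectra on one grid, using the lightest smoothing that makes the precursor's feature reproducible. The mixture should show it weakened. If my sample lacks it at comparable noise, in the last scan as well as the first, I can call it predominantly divalent.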